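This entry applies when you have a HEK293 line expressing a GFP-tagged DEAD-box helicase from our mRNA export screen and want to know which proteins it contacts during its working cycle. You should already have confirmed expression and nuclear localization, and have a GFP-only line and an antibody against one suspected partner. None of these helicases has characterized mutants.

1. Begin with full-length wild type. The motif II E→Q substitution traps Vasa complexes, but elsewhere it can reduce partner binding despite clamping RNA.
2. Extract in 30 mM HEPES-KOH (pH 7.3), 150 mM potassium acetate, 1 mM EDTA, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors. Leave out magnesium and ATP, because turnover releases substrates. Skip chelation if your complex needs divalent metals.
3. Prepare two more extracts with 5 mM magnesium acetate instead of EDTA, supplementing one with ATP or AMP-PNP. Chelation is untested for most helicases, and nucleotide can either secure or dislodge a partner.
4. Incubate with beads that tolerate dithiothreitol for one hour at 4°C. Wash three times in the matching buffer to maintain each condition.
5. Blot, calculate partner signal divided by bait signal, and check against GFP alone. This separates better binding from better bait recovery or background.
6. Submit both nucleotide-free and nucleotide-supplemented preparations, since their partners may differ.
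7. Verify hits by endogenous reciprocal immunoprecipitation and pull-downs with purified helicase, because extra hits may be nonspecific.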